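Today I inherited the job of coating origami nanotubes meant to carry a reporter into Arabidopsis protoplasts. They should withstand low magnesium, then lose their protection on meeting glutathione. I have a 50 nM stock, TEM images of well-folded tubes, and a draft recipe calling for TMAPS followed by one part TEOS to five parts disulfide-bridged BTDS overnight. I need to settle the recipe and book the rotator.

I will strike out the TEOS first. Although outnumbered, it could make the shell permanent, probably by condensing before much BTDS gets incorporated.

That leaves a slow precursor, so I need more of it and a four-day booking. Relative to moles of nucleobases, I will use sixfold TMAPS, then 125-fold undiluted BTDS.

Experience elsewhere is mixed and the evidence is slim, so I will check my own tubes. After washing and a magnesium-free EDTA challenge, glutathione-treated ones should break up while untreated ones hold.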